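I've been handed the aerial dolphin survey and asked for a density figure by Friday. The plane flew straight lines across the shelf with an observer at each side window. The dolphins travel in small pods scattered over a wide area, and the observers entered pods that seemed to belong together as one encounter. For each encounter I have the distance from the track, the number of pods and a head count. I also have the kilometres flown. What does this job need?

My instinct is to fit a detection curve with group size as a covariate. But a gathering beneath the plane could become two encounters, one per window, while a distant one stays whole. That mimics missing small, distant groups, and I'd be adding back dolphins already counted.

Regrouping preserves totals, so first I'll plot total pods and total animals in equal-width distance bands. If both stay level out to w, I'll use a strip transect: animals within w divided by 2wL, where L is distance searched. If they fall, I'll narrow the strip or model detection. With submerged dolphins uncounted, I'll report a relative index.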